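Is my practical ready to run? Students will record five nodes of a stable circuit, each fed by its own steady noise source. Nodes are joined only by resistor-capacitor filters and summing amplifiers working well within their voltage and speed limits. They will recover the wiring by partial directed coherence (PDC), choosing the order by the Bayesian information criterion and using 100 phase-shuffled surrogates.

Best answer. You are imposing a model form, and anything it omits can leak into the fitted terms. Perfusion MRI, for instance, overstates grey matter's blood flow when signal from adjacent fluid is assumed to be zero.

With PDC, a few nonlinear couplings can create widespread false links that survive surrogates, probably because other channels become proxies. Experience varies between labs, so such systems need checking with a nonlinear measure like partial mutual information on mixed embedding, itself fallible for frequency-specific coupling.

But your filters and amplifiers are linear as operated, and your sources are stochastic. Those are the conditions that suit PDC. Provided every link has a lag that your sampling resolves, choose the order, test against your 100 surrogates, and run it as written.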